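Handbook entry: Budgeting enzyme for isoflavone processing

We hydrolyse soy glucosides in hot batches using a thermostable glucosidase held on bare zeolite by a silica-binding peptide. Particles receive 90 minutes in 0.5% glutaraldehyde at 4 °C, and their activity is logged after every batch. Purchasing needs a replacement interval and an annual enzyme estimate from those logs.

1. Check retention before forecasting, because escaping enzyme resembles thermal decay. Weak, cold crosslinking on this amine-free support can leave roughly half detachable.
2. Extract fresh particles three times for five minutes with room-temperature 1 M betaine, pH 6, which releases peptide-held enzyme. Include an uncrosslinked control.
3. If the extracts are active, remake the catalyst with 10% glutaraldehyde for 1.5 hours at 4 °C to link the proteins together. Retest retention and activity, since this dose is only narrowly validated.
4. Budget from new reuse curves, because better retention does not guarantee longer life.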